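A Crx-Cre mouse is supposed to let you remove a gene from photoreceptors while sparing other tissues. The 12-kb version also removes it from the retinal pigment epithelium and some brain regions. When the gene is essential, the resulting poor growth and disturbed retinal layering probably owe something to those unintended sites.

Worm researchers face a related difficulty with the rab-3 promoter. They choose it to silence genes in neurons, but it can start working in the gut of older animals, leaving the origin of a lifespan effect uncertain. Both tools are known by one of their targets, although they have several. We ask users to keep this in mind when booking.

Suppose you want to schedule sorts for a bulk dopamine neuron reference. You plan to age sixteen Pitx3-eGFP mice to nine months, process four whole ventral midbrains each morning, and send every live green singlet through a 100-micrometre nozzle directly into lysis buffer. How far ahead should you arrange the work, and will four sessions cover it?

This timetable commits every sample on the word of one reporter. Any additional cells it selects will be treated as your target, and after lysis they cannot be removed. Your counterpart to pigment epithelium or worm gut is a group of mostly medial, Pitx3-positive neurons with little dopamine transporter (Dat). About half are non-dopaminergic, so the reference would show too little dopamine character and too much glutamate and GABA character.

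Sorting adds a difficulty of its own. These cells can grow from roughly a tenth of the labelled population to over half, though that estimate is too thinly supported to use as a correction.

Contact us before breeding, and allow time to introduce a Dat-Cre-driven red reporter. Collecting double-positive cells targets classical dopamine neurons, so report the omission of Dat-low subtypes. Reserve age-matched mice for reporter, TH and Dat counts in sections that include the midline. Then book a fifth session, ahead of the others, to collect intact cells, score them individually, and compare their composition with those sections.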